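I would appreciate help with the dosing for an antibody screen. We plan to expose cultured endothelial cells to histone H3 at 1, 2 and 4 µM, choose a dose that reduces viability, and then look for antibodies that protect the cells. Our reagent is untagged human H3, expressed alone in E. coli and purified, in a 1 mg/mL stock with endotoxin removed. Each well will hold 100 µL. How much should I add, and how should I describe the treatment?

The usual approach is to divide mass concentration by H3's molecular mass, which goes wrong when much of the protein is something else. That happens with the arginine-rich calf thymus fraction, type VIII-S, where tryptic LC-MS/MS ranks H3 well behind H4 and H2 variants. Your protein was expressed by itself in E. coli, which has no core histones to accompany it through purification. The ordinary conversion is correct.

At 15.3 kDa, 1, 2 and 4 µM correspond to 15.3, 30.6 and 61.2 mg/L. For a final volume of 100 µL, you need 1.53, 3.06 and 6.12 µL of stock. Prepare enough of each dilution for all its replicates so that you can pipette larger volumes, and match the storage buffer across wells.

Choose a dose that gives clear but incomplete loss of viability, extending the range if needed. Preincubate it with each antibody, and include vehicle, H3-only, antibody-only and isotype controls.

Use those volumes and report the treatment as recombinant human H3 at the stated molarity.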